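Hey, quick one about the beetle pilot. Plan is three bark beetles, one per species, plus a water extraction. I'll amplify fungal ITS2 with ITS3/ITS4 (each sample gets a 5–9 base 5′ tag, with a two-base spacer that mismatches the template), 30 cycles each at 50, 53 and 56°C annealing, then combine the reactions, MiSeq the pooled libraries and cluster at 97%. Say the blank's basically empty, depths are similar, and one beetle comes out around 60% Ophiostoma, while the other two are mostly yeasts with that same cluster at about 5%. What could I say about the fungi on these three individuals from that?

The readout counts amplifiable ITS2 copies from anything on or in each beetle, including spores, gut contents and dead cells. Copy number and amplification efficiency distort proportions, and GC-rich Ophiostoma templates can be under-recovered despite pooled annealing temperatures. However, the same cluster faces similar bias in every sample, so this is unlikely to create a 60% versus 5% contrast.

If Ophiostoma were absent from the two yeast-rich beetles, contamination or tag switching could still supply reads. At similar depths, though, each would need to acquire roughly a twelfth as many as the rich sample holds. That is high for ordinary misassignment, and general leakage on that scale should also appear in the tagged, sequenced blank. Its near emptiness favours real presence, particularly if reads are required to carry the expected tag at both ends.

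The supported reading is that one individual's fungal ITS2 profile was dominated by an Ophiostoma cluster, while the other two were yeast-dominated, with that cluster as a minor component. These are shares of reads, which do not measure biomass or total load, and a 97% cluster may contain several Ophiostoma species. The result describes these three individuals, without establishing symbiosis or differences between beetle species.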